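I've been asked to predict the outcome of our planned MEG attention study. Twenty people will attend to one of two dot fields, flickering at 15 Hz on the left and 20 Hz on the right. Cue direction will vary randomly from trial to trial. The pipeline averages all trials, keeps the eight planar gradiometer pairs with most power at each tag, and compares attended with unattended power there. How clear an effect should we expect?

Head drift is everyone's first fear in MEG, but with randomly interleaved cues it should affect both conditions alike.

I'm less easy about ranking sensors on one quantity and then testing them on another. Overall strength is a dependable guide to change when the entire field swells uniformly. If its outline shifts, much of the change can land on sensors that were thrown away, however impartially they were ranked.

Our eight pairs will probably sit over cortex contralateral to each dot field. In EEG, the response peaks on that side, yet the attention effect can be ipsilateral. Perhaps attention widens the response, but that's unverified, and contralateral enhancement also occurs. MEG weights sources differently, so for us this is a suspicion. My forecast has to be conditional: an increase if attention simply scales the response, and possibly little or nothing if it alters the layout. In the second case we might blame a perfectly good task.

To find out, I'll ask for attended-minus-unattended maps over the full helmet, one per person and tag, and a cluster-based permutation test. Neighbours must come from our own sensor layout and bridge the midline. We'll threshold paired t-values at p < .05, add up adjoining ones of like sign, and compare them with the maximum absolute sums from at least 1,000 random sign flips of whole maps, correcting for two tags. Then I'll plot attended, unattended and difference maps together. Pure gain should give a difference resembling the response, while a displaced one would suggest that the eight pairs are the wrong place to look.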